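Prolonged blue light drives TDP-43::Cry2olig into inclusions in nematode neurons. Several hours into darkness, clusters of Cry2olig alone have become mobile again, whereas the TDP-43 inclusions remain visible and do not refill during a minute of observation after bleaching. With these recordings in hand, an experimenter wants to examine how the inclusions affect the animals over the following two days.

Material with half-life h retains the fraction 2^(−t/h). Taking h as six hours gives 99.8% after one minute but about 6% after one day. Flat bleaching traces therefore cannot establish permanence. Indeed, inclusions immobile at six hours can disperse around twelve, with fluorescence later mainly nuclear.

Laboratories' results differ, so measure survival yourself. Count separate cohorts at 0, 1, 6, 12, 16 and 24 dark hours, subtract age-matched unlit counts, and divide by the initial difference. Assay while this ratio stays near one, and within six hours until you know.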